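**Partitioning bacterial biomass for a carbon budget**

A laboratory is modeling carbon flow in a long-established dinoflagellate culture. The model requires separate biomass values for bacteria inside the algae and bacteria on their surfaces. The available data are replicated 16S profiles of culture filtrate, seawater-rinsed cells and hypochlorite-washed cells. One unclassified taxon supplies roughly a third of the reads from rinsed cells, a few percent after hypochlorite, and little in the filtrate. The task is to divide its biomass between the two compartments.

These profiles cannot supply that division. Taking the bleached-to-rinsed ratio as the internal share would assign nearly all the biomass to the surface, yet a bacterium that lives inside algae can decline just as steeply. Hypochlorite may damage internal DNA, or an internally replicating organism may have a more numerous extracellular stage. Either effect would recur in every replicate. The evidence is limited to one symbiosis, and DNA damage is unproven, so no correction factor exists. Surface bacteria also decline, which leaves both locations open.

Obtain the model inputs as follows.

1. Establish association by comparing rinsed cells with filtrate. Record the rinsed and bleached percentages, and list the taxon as closely associated, with its location unresolved.
2. Place its sequence in a phylogeny. Membership of an obligately intracellular lineage favors internal replication.
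3. Sequence 18S to check whether another eukaryote could be the host supplying its carbon.
4. Perform taxon-specific fluorescence in situ hybridization (FISH), with an antisense control. Count internal and wall-bound bacteria in orthogonal views of confocal stacks, examining many cells because most may be empty. Confirm by transmission electron microscopy where possible. These counts provide the division that the model needs.
5. Measure load by digital PCR and FISH flow cytometry: bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). This includes attached bacteria.
6. Multiply the load by the number of positive hosts, apportion the total using the imaging counts, and convert each part using an estimate of carbon per bacterium.
7. Repeat across the growth curve, since relative abundance can shift severalfold.

Until images exist, keep the taxon in a single cell-associated pool. If the model demands two compartments, run it with the taxon wholly inside and then wholly outside, and report how much the budget changes.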